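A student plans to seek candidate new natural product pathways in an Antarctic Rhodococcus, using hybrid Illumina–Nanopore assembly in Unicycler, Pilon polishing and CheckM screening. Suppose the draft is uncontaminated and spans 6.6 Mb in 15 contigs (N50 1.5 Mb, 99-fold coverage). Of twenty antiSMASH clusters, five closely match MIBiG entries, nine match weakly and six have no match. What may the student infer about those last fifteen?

Before interpreting the weak matches, it is worth asking whether contig breaks could have cut known clusters into unfamiliar-looking pieces. At roughly 40 kb each, twenty clusters occupy about 0.8 Mb, or 12% of your genome. Fifteen contigs imply at most about fifteen breaks, so random placement would put around two inside clusters. Repetitive synthetase genes could raise that somewhat, but half the assembly lies in contigs of at least 1.5 Mb, nearly forty times a typical cluster's length, and some small contigs may be plasmids. Truncation might explain a few poor matches, but hardly fifteen. The antiSMASH contig-edge flags will show you which ones to inspect.

The other limit is what a poor match means. MIBiG holds only a few thousand characterised clusters and covers Rhodococcus sparsely, so an unmatched cluster may be common in the genus or make a known compound whose genes have not been deposited. That could apply to a good share of these, but it limits claims of chemical novelty without undermining a search for candidates.

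Your student can reasonably report the fifteen as predicted biosynthetic clusters with no close characterised counterpart in MIBiG, and thus as candidate new pathways. The nine weak matches may be distant relatives of known pathways or simply share a few genes, while the six unmatched ones have no recognised reference. I would prioritise complete clusters with intact core genes that are uncommon in other Rhodococcus genomes. Showing that they make new molecules will take expression and chemical characterisation.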